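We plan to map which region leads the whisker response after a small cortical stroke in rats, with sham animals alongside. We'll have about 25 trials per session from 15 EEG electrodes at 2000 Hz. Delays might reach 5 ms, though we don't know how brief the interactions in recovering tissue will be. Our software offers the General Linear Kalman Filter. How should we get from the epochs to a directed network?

You need to follow many changing relationships at once, so you must decide how nimble the estimator should be. A nimble one catches real changes promptly but also pursues noise, and its false findings multiply as the model grows. Combining separately made estimates lets their unrelated errors wash out.

Your unknown timescales argue for keeping 2000 Hz, which means ten lags and a large model. The tempting step is to put every trial into a single fit, but that makes this filter nimbler and noisier. Invented connections could conceal the leading region, and you might read them as reorganisation after the stroke.

With usual constants near 0.02, joint fitting at this rate can miss the driver while fitting the EEG very well, so build the network from single-trial fits. Set the order to ten and both adaptation constants to 0.02–0.05, treating these as starting values from limited evidence. Filter each epoch, calculate squared partial directed coherence, and only then average across trials and your frequency band. Expect peaks to trail the physiology somewhat. Before interpreting the stroke group, check that contralateral barrel cortex beats the runner-up in the shams, with a 95% bootstrap interval above zero, and that this holds at nearby orders and constants.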